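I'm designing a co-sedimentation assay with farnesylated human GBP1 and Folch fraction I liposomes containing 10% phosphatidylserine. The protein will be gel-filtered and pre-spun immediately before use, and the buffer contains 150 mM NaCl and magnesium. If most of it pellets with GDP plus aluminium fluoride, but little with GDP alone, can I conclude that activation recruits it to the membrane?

Most people would ask about aggregates in the stock, which your pre-spin removes. The harder problem is that one switch turns on both binding and self-assembly. Wherever that is true, an unactivated control loses both together, and can't tell you which made the pellet.

Activated GBP1 polymers sediment without any liposomes, so your result would demonstrate assembly while possibly overstating recruitment enormously.

On Folch, the protein can form mostly free discs and stacks, and extra charge from phosphatidylserine or PI(4,5)P2 doesn't bring it onto the vesicles. This is unexplained and not consistent across labs, so test it directly.

Measure FRET from Alexa Fluor 488 near the C-terminus to 0.5% rhodamine-PE, before and after activation. Alongside your mixture, run brain polar extract and Folch with 25% cholesterol, both of which should support binding. Pelleting without a FRET rise suggests free polymers. Claim a coat only if the signal rises and negative stain shows protein lining the vesicles.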